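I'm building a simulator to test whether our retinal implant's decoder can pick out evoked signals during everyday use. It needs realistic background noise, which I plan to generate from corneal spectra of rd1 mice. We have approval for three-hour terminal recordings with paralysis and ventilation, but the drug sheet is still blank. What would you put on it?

Most people would reach for urethane because it lasts, but it turns the rd1 rhythm into a 7-8 Hz peak about 1 Hz wide. Your decoder would face misleadingly predictable noise in the wrong band. Use intraperitoneal ketamine (87.5 mg/kg) and xylazine (10 mg/kg), without benzodiazepines. Expect a peak at 10-15 Hz, about 5 Hz wide, matching isolated retina in frequency even under paralysis. Validate top-ups in unparalysed mice and monitor heart rate throughout. Evidence is limited and excludes awake animals, so vary both centre and width in your simulations.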